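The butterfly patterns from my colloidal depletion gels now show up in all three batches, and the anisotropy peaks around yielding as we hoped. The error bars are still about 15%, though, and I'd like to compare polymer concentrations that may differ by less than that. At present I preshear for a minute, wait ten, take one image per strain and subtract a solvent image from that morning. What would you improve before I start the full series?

I'd first find out whether the 15% comes from imaging or from the gel's history. Repeat the full protocol five times on one loading, then on three fresh loadings, and compare the spreads.

My bet is that single images are a large part of it, because each captures one speckle pattern. An arrested gel gives nearly identical consecutive frames, so average five to ten repeat runs at matched strain, rejuvenating between them. Calculate anisotropy as the difference over the sum of parallel and perpendicular intensities, using sectors of about ±15° and a fixed q band.

Next, check that the preshear really erases history by doubling its rate or duration and seeing whether the recovered modulus changes. Follow G′ during the wait, too. If it is still climbing quickly at ten minutes, wait longer, while watching for sedimentation. Check both at your lowest and highest polymer concentrations, and use a solvent trap.

Take dark and solvent images before every loading, and scale the background by sample transmission, since window scatter and turbidity both vary. Check the solvent image at several plate angles, too, since some patches of glass can throw a streak into your perpendicular sector that one blank won't reliably subtract. If you see one, clean the plates or mask the same narrow region in every image.

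For the series, make every concentration from each colloid stock, randomize the order and compare within batches. Count independent loadings as your replicates. If you get their standard deviation down to 5%, about five or six per concentration should resolve a 10% difference.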